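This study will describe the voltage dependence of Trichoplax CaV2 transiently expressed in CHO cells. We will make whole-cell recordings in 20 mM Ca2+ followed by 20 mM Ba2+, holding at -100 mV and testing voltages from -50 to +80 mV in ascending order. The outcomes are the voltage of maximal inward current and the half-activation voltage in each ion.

A quick fit to ordinary step responses would probably place both Ba2+ outcomes too far negative. This channel loses Ba2+ current over successive pulses, despite rests as long as 60 s at -100 mV, so the late, positive steps would be underestimated.

We will therefore fit only sweeps in which a 50 ms prepulse to -200 mV leads directly into the test step, since this prevents the loss. Both ions will receive the same waveform, initially with 200 ms tests and 30 s intervals. We will select cells carrying about 100 pA of Ca2+ current to limit voltage error in Ba2+.

These prepulse settings are effective but have not been shown to be optimal. To validate them, we will plot repeated +10 mV responses against pulse number, with and without the prepulse, in each ion. Ba2+ peaks should stabilize, and Ca2+ peaks should be unaffected. Decline in both ions, or despite the prepulse, will prompt a search for another cause. Recordings with rising leak will be excluded.

Accepted peaks will be converted to conductance and fitted with a Boltzmann function.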